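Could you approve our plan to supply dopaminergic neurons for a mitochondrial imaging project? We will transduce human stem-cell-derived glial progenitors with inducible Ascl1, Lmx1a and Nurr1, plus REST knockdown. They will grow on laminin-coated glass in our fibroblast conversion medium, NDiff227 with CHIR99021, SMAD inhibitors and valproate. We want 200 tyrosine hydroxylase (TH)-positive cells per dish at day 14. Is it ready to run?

You are carrying a recipe from one starting material to another. Materials differ in the conditions they work best in, so a borrowed recipe can make a capable one look useless. Some eggplant genotypes, for instance, give only unorganised callus from anthers on standard medium, yet make embryos on another, though nobody knows which ingredient matters.

Your progenitors are similarly ill served. Expect very few TH-positive cells, and a temptation to blame the line. These cells may need less chemical help because they are developmentally nearer to neurons, but that is untested.

Change both the base and the additives before you run it. Start 2 µg/mL doxycycline the day after transduction and maintain it. On day 3, move to B27/Neurobasal with your usual growth factors, omitting CHIR99021, the SMAD inhibitors and valproate. On limited evidence, this gives roughly twelve times the TH efficiency. Reserve CHIR99021 for fibroblasts, which do benefit from it.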